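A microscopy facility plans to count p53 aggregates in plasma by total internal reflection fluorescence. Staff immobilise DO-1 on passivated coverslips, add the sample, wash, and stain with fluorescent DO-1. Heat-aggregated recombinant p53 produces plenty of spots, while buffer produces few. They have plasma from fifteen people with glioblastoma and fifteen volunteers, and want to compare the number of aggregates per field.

Healthy p53 assembles into dimers and tetramers, so it carries repeated epitopes without being aggregated.

**1. What could a spot represent on these coverslips?**

It could be any assembly with one DO-1 site held by the surface and another free for staining. Native oligomers qualify, and they cannot be assumed to fall apart in plasma. They will probably crowd the volunteers' fields and obscure any disease difference.

**2. How should the staining change?**

Retain DO-1 on the glass, since it captures all conformations, and stain with fluorescent PAb240, whose site is buried until p53 unfolds. Unfolded monomers can also give spots, so use super-resolution imaging to check that clusters are larger than those from denatured monomer.

**3. Which samples should settle the choice of stain?**

Try both stains on at least ten patient and ten volunteer plasmas collected in the same way. Adopt whichever distinguishes the groups while leaving volunteer counts close to buffer. Recombinant aggregates can make DO-1 look better because they do not test it against the normal p53 in blood.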